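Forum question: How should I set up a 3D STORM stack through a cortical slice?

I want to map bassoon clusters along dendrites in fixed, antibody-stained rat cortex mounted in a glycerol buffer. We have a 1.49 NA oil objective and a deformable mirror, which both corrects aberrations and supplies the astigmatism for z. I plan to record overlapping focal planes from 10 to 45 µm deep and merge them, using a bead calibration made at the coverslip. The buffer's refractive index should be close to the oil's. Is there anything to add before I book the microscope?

Best answer: Yes, you need to increase the astigmatism as you go deeper. When an oil objective focuses tens of micrometres into glycerol-mounted brain, a fixed setting loses z encoding, even with adaptive correction and a nearly matched index. The spots lose their ellipticity, and neighbouring planes cannot be stitched. Your clusters can still look sharp from above, so that view won't tell you whether z is right.

Here is the procedure.

1. Record your calibration near the coverslip, plotting x width minus y width against z. This is the curve you want at every depth.
2. List the depths of your focal planes, and simulate the point spread function at each for your own optics and buffer. One starting model, to be adjusted, includes the index mismatch and subtracts only the modes that your mirror corrects. Check that it matches your near-coverslip curve. About 1.48 is an estimate for the index of this kind of sample.
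3. At each depth, vary the simulated astigmatism and choose the amplitude that keeps the calibration curve the same. This step matters most, and it gives you a table of amplitude against depth.
4. At the microscope, run the adaptive correction as planned, since it still improves detection and lateral resolution. Add the tabulated astigmatism on top of it for each plane.
5. Convert the width differences to z and merge the overlapping planes.

You might be tempted to keep one setting and recalibrate at depth. However, axial error is roughly the uncertainty in the width difference divided by its slope against z. If the slope halves at the same width uncertainty, the error doubles. A new calibration can remove bias, but it leaves that slope just as shallow.

Depth-specific astigmatism works down to 50 µm in your kind of preparation, which covers your stack. Calculate the table first, then book the session.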